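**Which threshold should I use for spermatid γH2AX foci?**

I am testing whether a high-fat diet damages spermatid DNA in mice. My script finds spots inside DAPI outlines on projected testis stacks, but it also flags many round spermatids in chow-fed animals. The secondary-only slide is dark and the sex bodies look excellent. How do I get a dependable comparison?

The usual first move is to raise the threshold until the chow group looks clean. That can discard real foci while keeping bright signal from the acrosome, which anti-γH2AX may bind. Your dark slide lacks the very antibody in question, and sex bodies only demonstrate on-target binding. Acrosomal binding is still conjecture, and other labs' experience with round spermatids is mixed, so find out whether you have it.

Label acrosomes with peanut agglutinin at around 5 µg/mL, rule out bleed-through, and replace projections with confocal slices about 0.3 µm apart. Review chow-fed testis across stages. Wherever the two labels coincide, widen the acrosome mask by your measured blur and cut it out of the DAPI region for both diets. Leave other stages whole.

Now calibrate your threshold on untreated and irradiated sections, beginning at double the nucleoplasmic background in two planes. Assess elongating cells by intensity at matching steps, as they normally contain γH2AX. Compare masked with unmasked results, and confirm any diet effect with another γH2AX antibody plus TUNEL.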